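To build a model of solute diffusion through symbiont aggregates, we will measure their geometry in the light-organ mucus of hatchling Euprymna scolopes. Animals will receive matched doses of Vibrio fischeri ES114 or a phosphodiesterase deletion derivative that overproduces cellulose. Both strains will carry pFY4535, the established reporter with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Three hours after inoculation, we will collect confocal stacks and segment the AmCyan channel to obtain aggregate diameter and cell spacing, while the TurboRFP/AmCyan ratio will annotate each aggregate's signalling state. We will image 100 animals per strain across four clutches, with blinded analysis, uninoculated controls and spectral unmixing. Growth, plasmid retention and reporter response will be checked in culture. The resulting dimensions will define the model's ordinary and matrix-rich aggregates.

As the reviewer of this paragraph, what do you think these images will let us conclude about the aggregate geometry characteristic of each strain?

The geometry will be measured in cells whose reporter binds the very signal that controls cellulose synthesis. pFY4535 senses c-di-GMP through tandem riboswitches transcribed from a multicopy plasmid. A bacterium of about one femtolitre holds only some 600 molecules of a messenger present at 1 µM. Ten or more plasmid copies, each maintaining several transcripts with multiple tight binding sites, could supply a hundred or more sites, a substantial share of that pool.

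The reporter might therefore compete with cellulose synthase and make aggregates smaller or differently packed. Rapid synthesis of c-di-GMP could replenish what is bound, so I regard this as a credible risk of uncertain size. It need not cancel between strains, because the same binding capacity could deplete ES114 appreciably while barely affecting the mutant, or could pull the mutant below the level needed for overproduction.

The proposed checks would miss this. Cells can grow normally, retain the plasmid and give a responsive signal while making less matrix. Imaging 100 animals per strain across four clutches should give good precision, but every inoculated animal carries the same possible bias.

Several other concerns are already handled. Segmenting constitutive AmCyan avoids favouring cells with high signalling, while unmixing and uninoculated controls address bleed-through and host fluorescence. Matched doses and blinding make the comparison fair. Confocal resolution should suffice for aggregates several micrometres across and for distances between most cell centres, although the narrowest gaps will be unresolved.

I am confident that the images can describe the aggregates of these two reporter-bearing strains at three hours. They would not yet establish the geometry characteristic of either strain without the sensor. That matters for the model, since diffusion time scales with distance squared, and a 30 percent underestimate of diameter would halve it.

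I would ask the authors to image both strains, within the same clutches, carrying a matched AmCyan plasmid that lacks the riboswitches. Those animals should supply the model's dimensions, with the signalling annotations carried over only if geometry agrees between the two plasmids.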